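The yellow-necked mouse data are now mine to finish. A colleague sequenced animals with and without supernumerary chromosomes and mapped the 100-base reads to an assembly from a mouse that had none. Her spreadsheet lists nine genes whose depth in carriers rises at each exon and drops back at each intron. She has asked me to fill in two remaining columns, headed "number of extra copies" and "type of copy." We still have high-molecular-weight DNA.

I can start with the number. I'll scale depth by each mouse's genome-wide mean and take the carrier-to-noncarrier ratio R for exons and introns separately. The exonic 2R − 2 estimates extra copies of a single-copy diploid gene, provided noncarrier coverage is sound.

The type needs more evidence. Flat introns could be absent from the copies, or present but too diverged to align. Even crisp edges won't decide it, since conservation can end abruptly near splice sites.

I'll request long reads from both groups and align them genomically. Extra depth throughout a gene, with variants concentrated in its introns, would indicate a complete duplicate. No extra depth would settle nothing, because ordinary settings can lose retrocopy reads. I'll therefore give the candidates, including clipped and unmapped reads, a separate splice-aware pass in GMAP, looking for exons joined directly.

These mistakes have been seen in one group of fishes, and I don't know their frequency in mice. I'll check each structure in other carriers and enter "exons amplified, structure unresolved" wherever evidence is lacking.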